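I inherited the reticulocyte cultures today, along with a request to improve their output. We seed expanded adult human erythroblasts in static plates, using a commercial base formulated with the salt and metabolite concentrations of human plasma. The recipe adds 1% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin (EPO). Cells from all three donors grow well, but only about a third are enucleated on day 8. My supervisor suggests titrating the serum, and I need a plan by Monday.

The usual move is to adjust supplements while keeping the base, and it falls short when the base itself restricts differentiation. That happens with IMDM, whose nutrients and salts differ from those in blood. Even with 10% plasma, it can give about half the day 8 enucleation attainable in human plasma-like medium (HPLM). If we used IMDM, I would compare bases first.

But our commercial base already is HPLM, so that concern does not apply. The titration makes sense. Serum mainly supplies cholesterol, and although 1% sustains growth, enucleation declines below 2%. That fits what I have been handed, so I will go ahead.

1. I will divide each donor's cells among 1%, 2% and 5% serum, using one serum lot and one seeding density. I expect 2% to be enough.
2. I will keep the base, transferrin and EPO as they are. Insulin and heparin can stay out because they add no yield with serum.
3. I will refresh every well on days 3 and 6. EPO is essential only for the first three days, whereas serum and transferrin must be present through day 6.
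4. On day 8, I will count viable cells, excluding extruded nuclei, which measure under about 7 µm.
5. I will measure the CD235a-positive, DRAQ5-negative fraction and inspect cytospins to confirm that those cells lack nuclei.
6. For each well, I will multiply the viable count by the enucleated fraction and divide by the number seeded. A better percentage is of little use if I lose cells getting it.

I will adopt the lowest serum concentration that gives full yield across the donors, and record the medium and harvest day beside the result. Monday's plates need no extra arm for a different base.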